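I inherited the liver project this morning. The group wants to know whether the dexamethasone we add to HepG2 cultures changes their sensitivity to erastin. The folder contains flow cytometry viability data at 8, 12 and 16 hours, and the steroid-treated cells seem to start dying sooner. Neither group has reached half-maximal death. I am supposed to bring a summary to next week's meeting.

My first instinct is to fit two sigmoids with a shared slope and quote the shift in time to half-maximal death. But that assumes the steroid merely moves the same curve earlier. In kidney tubular cells, dexamethasone can hasten early death and still leave more survivors later. Glutathione falls, but receptor signaling also raises ferritin, and reduced labile iron seems to win eventually. My fit would rule that out by construction.

That behavior comes from a single kidney line, so I have to find out whether liver cells share it. I'll repeat the same pretreatment and add 20, 24 and 32 hours, going longer if controls remain mostly alive. For every replicate and time, I'll divide the steroid-plus-erastin viable fraction by the vehicle-plus-erastin fraction. I'll call it reversal only if the ratio goes convincingly from under 1 to over 1, with a treatment-by-time interaction.

I also need early and late glutathione, ferritin and FerroOrange readings, plus steroid-only and ferrostatin-1 wells. If protection appears, receptor knockdown and iron repletion come next, since matching iron changes would only be a correlation.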